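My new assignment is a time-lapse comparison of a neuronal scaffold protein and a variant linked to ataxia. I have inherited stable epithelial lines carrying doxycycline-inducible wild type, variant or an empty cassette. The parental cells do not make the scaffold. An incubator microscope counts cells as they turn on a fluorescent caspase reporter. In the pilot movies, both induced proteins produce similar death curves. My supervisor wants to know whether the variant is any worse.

Before collecting more movies, I need to ask why the normal scaffold kills. The parental cells lack this protein, but they may have a paralog that performs its function. Induction could then raise the combined activity beyond what cells tolerate. A variant with its own toxic action would trace much the same curve, however often I took pictures.

First I will list relatives that share the scaffold's role or bind it, and measure them in these lines and in neurons if I can get some. Knockdown is only worthwhile if the lines express one appreciably.

If they do, the essential change is to split each of the three lines between control and paralog siRNA. I will pick a dose that keeps the empty-cassette line healthy, since it will lack both proteins. About a day after siRNA, once depletion is under way, I will add doxycycline to all six groups and start imaging. Sister wells will provide blots showing whether the paralog stays low through the last frame and whether the two scaffolds reach equal levels.

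At a time chosen in advance, I will score live cells and the caspase-positive fraction. Each value gets divided by that of the induced empty-cassette line given the same siRNA. I will test the construct-by-siRNA interaction to see whether depletion changes the gap between variant and wild type, counting independent runs as replicates.

Should the wild-type curve flatten to baseline while the variant curve still climbs, I will have support for a toxic gain of function. An inactive scaffold should track the empty cassette. Should both climb, I will recheck knockdown and titrate doxycycline.

Masking is sparsely documented, and excess activity is only a plausible explanation for it. I will therefore repeat with another siRNA, then compare patient-derived cells with corrected controls and see whether reducing the variant rescues them.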